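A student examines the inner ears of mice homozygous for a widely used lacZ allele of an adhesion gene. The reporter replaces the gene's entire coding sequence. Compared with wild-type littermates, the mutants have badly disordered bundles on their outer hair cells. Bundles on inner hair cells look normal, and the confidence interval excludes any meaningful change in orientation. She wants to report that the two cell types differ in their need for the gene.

**1. When can a spared cell type be misleading?**

It can mislead when a gene trap leaves the coding exons intact. Splicing around the cassette may supply enough protein for one cell type while another fails, so necessity must be tested with a verified germline deletion.

**2. Could that happen here?**

No. The entire coding sequence is gone, so no splicing can restore the protein.

**3. What should she do?**

She should keep this line and report that, at the age examined, bundle orientation requires the gene in outer but not inner hair cells.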